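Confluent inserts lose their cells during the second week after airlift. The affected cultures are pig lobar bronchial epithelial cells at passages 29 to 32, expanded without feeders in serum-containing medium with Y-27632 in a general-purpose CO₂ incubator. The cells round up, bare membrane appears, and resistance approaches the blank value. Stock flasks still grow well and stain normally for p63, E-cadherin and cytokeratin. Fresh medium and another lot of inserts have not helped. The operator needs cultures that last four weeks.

The likely cause is the oxygen level during expansion. Long growth at about 21% O₂ leaves these cells unable to sustain a differentiated layer, although routine checks remain normal. Air seems natural for airway tissue, but the flasks propagate basal cells, whose niche may contain less oxygen. The mechanism is unknown. Neither low oxygen nor Y-27632 during differentiation rescues affected cells, so replace the stock.

1. Make a new isolation and keep it at 2% O₂ throughout expansion, with 5% CO₂ and the balance nitrogen, humidified at 37 °C. This is the change that matters most.
2. Use collagen I and 3:1 DMEM:F12 containing 10% serum, standard cFAD supplements and 10 µM Y-27632. Mixed cell shapes are normal until passages 10 to 13.
3. Bank vials at intervals. The passage at which trouble begins is unknown, so test any earlier vials of the old stock before trusting them.
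4. Load inserts with 200,000 cells/cm². After two to four days, when the layer has closed, give differentiation medium in the lower chamber alone.
5. Differentiate at ambient oxygen and continue Y-27632. Late-passage layers tend to develop gaps without it.
6. Run pilot inserts from each donor at the working passage, with and without inhibitor, for at least three weeks, or four for this application. Track (sample ohms − blank ohms) × membrane area. Good cultures can hold above roughly 1,000 Ω·cm², whereas failing ones typically reach baseline by day 14.
7. Assess cilia and mucins with separate stains, expecting less differentiation than in young cultures.

The pilots matter because this guidance comes from a single laboratory, late passages vary, and the best oxygen level has not been established. Record oxygen history with all results, since baseline IL-8 secretion may be about threefold lower in the replacement cultures.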